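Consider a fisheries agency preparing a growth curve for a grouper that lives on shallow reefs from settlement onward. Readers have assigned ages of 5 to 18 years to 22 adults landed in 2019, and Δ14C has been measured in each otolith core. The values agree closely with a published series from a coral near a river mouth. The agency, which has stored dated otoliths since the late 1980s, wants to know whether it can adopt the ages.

The agreement supports the ages only if coral and fish record the same Δ14C in the same year. It is tempting to assume that river water makes this coral read low, but such a colony can read high, however smooth its trend. Correctly aged groupers would then plot below it, and groupers that match it have been aged too young. The shortfall is roughly (coral − local otolith Δ14C)/|slope|, or about two years for 5‰.

The stored otoliths allow the offset to be measured.

1. Select 25 to 30 from several sites across three decades, and mill their edges about 0.2 mm deep along the ridges beside the sulcus.
2. Regress Δ14C on the midpoint of each edge's formation, add 95% prediction intervals, and compare slope and level with the coral over shared years.
3. Place each adult core at capture year − count + fractional spawning time + half the period sampled, in years.
4. Total the squared residuals from the edge line, repeating for age shifts of ±1, ±2 and ±3 years.

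A minimum at zero supports the readers, whereas a minimum after adding years indicates undercounting. Near ties can leave a one-year bias unresolved.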